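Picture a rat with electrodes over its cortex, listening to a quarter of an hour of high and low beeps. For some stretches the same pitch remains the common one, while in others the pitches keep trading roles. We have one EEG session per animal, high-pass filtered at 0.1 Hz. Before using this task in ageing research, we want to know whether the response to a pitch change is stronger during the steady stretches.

Convention says to score only beeps that follow five identical ones, but that discards trials you need. Fifty or sixty per beep type and condition can show a convincing mismatch response while missing its modulation, which is smaller and carries twice the error. Leftover drift makes matters worse.

So require just two identical predecessors, for deviants and standards alike. You roughly double your trials. Commit to that beforehand, and because this advice rests on limited human evidence, run five as a check. A similar estimate with a wider interval suggests that five lacked power.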